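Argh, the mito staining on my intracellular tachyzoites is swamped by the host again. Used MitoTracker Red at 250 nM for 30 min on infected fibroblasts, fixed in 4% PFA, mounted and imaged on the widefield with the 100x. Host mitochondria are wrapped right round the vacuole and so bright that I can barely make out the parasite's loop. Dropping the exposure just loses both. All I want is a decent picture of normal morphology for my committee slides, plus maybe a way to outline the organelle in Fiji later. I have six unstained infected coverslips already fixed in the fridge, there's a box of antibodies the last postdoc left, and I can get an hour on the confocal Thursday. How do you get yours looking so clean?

The cleanest pictures come from an antibody against a parasite mitochondrial protein. MitoTracker labels both organisms, and the host mitochondria are recruited to the vacuole, so exposure can't separate them. Search that box for Toxoplasma TOM40, F1β ATPase or mitochondrial HSP60, or ask a neighbouring Toxo lab for an aliquot. Antibodies against mammalian versions may just light up the host again.

Try two of your fixed coverslips before Thursday. Permeabilise in 0.2% Triton X-100 for 15 minutes, block in 3% BSA for 30, and give the primary an hour at the postdoc's dilution, or 1:500 and 1:2,000 if there are no notes. Wash, add an Alexa 488 secondary at 1:1,000 with DAPI for 45 minutes, then wash and mount. IMC1 or GAP45 from another species makes a nice parasite outline.

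On the confocal, choose vacuoles of two to four parasites and take stacks at about 0.3 µm steps and 1 Airy unit, avoiding saturation. In Fiji, make a maximum projection, subtract background and apply an Otsu threshold for the outline.

If no antibody turns up, take your existing MitoTracker slide, since optical sectioning may give you a usable plane. Failing that, stain extracellular parasites, wash well and infect unlabelled cells for a few hours, or borrow a line with a fluorescent mitochondrial reporter.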